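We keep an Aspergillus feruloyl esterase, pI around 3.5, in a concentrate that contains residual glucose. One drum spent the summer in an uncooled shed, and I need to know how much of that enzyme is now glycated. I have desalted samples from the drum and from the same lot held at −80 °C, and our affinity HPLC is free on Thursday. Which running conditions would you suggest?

Load your boronate column in plain 100 mM ammonium acetate, pH 8.6. Skip the traditional 250 mM and any magnesium, as either can trap sugar-free acidic enzyme and make the drum look worse than it is. Inject both samples at several salt levels, choosing whichever gives the least −80 °C binding with consistent replicates. Expect full release to take about 400 mM sorbitol. Most glycated enzyme should still bind, but that evidence comes from just one protein, so confirm by mass spectrometry that few glucose adducts reach your flow-through.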